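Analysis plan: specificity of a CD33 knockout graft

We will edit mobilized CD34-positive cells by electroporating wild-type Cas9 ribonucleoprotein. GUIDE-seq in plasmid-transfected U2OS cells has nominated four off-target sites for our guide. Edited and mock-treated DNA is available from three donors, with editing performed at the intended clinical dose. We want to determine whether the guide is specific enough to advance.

We will search the genome with COSMID, allowing up to three mismatches in the 19 PAM-proximal bases, and add every predicted site to the four hits, including sites negative in U2OS. The whole panel will be deep-sequenced in edited CD34-positive cells against matched controls, with weak signals confirmed across donors.

The four hits could all be negative while predicted sites are edited, because tag capture misses infrequent breaks and rankings can change between systems. How often this happens is unknown. Any specificity claim will therefore await the full panel and state its coverage and detection limit.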